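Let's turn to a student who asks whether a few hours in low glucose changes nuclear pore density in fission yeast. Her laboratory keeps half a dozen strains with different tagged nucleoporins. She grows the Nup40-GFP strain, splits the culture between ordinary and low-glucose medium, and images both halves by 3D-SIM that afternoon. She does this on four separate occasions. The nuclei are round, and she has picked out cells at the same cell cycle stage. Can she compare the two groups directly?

She can. You would hesitate if the groups carried different tagged nucleoporins, because even equally bright partners can give different counts, and each would need its own baseline. But her groups came out of one flask. They share a marker, and every experiment has its control. The other strains can stay in the freezer while she does the usual analysis.

First, she finds the spots. She records the brightest voxel, blanks out a spheroid around it, and goes on to the next brightest. A good starting mask is 320 nm across and 625 nm deep, with the search ending at 25% of that nucleus's peak intensity. After checking by eye, she holds those settings constant.

Next, she wraps a convex hull around the points, which suits round nuclei. She may reject up to 10% as strays if doing so puts a greater share on the surface. Count divided by hull area gives density, which allows for any change in nuclear size.

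Now comes the number she will report. She divides every density by the mean for ordinary medium from the same afternoon, and shows those ratios across all four experiments. That takes care of counts drifting from one occasion to another.

Does she miss pores? Yes, because close neighbors blur together. With random placement at 4–7 per square micrometer, expect to lose roughly 10–30%, and more at higher density or in clusters. She estimates her recovery by analyzing simulated nuclei with known numbers and her microscope's blur and noise. Dividing counts by that fraction gives absolute estimates, which she labels as measured with Nup40-GFP.

Last, she returns to the unreconstructed images, subtracts background, and divides total nuclear fluorescence by surface area. Fewer spots with steady fluorescence per area might mean clustering. If both measures move together, she has good grounds to say that low glucose changed pore density.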